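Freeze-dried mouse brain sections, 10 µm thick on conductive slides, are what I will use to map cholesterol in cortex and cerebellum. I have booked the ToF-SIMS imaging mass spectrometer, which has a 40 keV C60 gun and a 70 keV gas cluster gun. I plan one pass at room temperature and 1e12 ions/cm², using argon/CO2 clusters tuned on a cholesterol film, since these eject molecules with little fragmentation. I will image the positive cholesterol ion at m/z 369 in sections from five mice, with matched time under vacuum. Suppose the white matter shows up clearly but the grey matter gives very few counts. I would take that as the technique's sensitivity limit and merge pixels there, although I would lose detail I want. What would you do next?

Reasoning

Grey matter contains roughly 10 to 15 milligrams of cholesterol per gram of wet tissue, against about 40 in white matter. After drying, that is still around 6% of its mass. Composition alone should make it only two to four times dimmer, so a nearly blank cortex beside bright tracts would need another explanation.

Could the dose be too small? Taking a 20 micrometre pixel as an example, it receives four million impacts. If white matter gives 300 counts there, grey matter should give about 100, with 10% counting noise. Sensitivity would explain the result only if white matter were itself fairly faint.

Cholesterol also moves in dried tissue at room temperature under vacuum, and can accumulate on the surface over white matter. Your dose is one impact per 100 square nanometres, so at around 100 cubic nanometres removed per impact, you sample only about a nanometre of a 10,000 nanometre section. A very thin enriched or depleted layer could control the image. Matching vacuum time makes that reproducible without removing it.

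Then there is ionisation. The ion at m/z 369 forms by protonation and water loss, and cholesterol competes poorly for protons against phosphatidylcholine, which is plentiful relative to it in grey matter. A pure film has no such competition, so tuning there may favour conditions that work only on cholesterol-rich surfaces. A 70 keV cluster of several thousand constituents carries 10 to 20 eV per constituent, whereas C60 carries about 670 per atom. That harder impact fragments more, but could generate this dehydrated ion where gentle clusters eject mostly neutral molecules.

I think suppressed ionisation or an unrepresentative surface is more likely than a true instrument limit, though I cannot say which dominates. Before merging pixels, I would image an adjacent section with the C60 gun, repeating the image after a light cluster etch. If grey matter counts recover, use that condition for all five mice and keep your spatial detail.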